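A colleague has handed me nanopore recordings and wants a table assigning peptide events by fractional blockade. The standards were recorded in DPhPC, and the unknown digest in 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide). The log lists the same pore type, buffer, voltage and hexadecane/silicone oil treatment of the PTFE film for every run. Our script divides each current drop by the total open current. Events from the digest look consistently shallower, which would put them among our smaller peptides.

Before assigning anything, I need to trust that denominator. The matching oil treatment does not ensure matching seals: DPhPC accepts hexadecane/silicone oil, but this hybrid is reported to leak with it. Current flowing around the pore would make every fractional blockade shallower, and I would call the peptides too small.

I will find the steady current before insertion at the recording voltage and recalculate blockade as (I_open − I_event)/(I_open − I_before). I will also calculate the bare membrane's conductance, [I(V) − I(0)]/V, and flag values above roughly 0.1 nS.

If those baselines are high, drifting or missing, I will request new recordings on silicone-free hardware, pretreated with 4% v/v hexadecane in pentane and left two minutes to evaporate. Refolding alone would keep the suspect oil. The standards should be rerun in the hybrid too, since it may favor a different pore size.

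The oil explanation has only qualitative support from one polymer. Several independent blanks of each composition with each oil will tell me whether the excess belongs solely to hybrids with silicone. The assignments can wait for sound baselines.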